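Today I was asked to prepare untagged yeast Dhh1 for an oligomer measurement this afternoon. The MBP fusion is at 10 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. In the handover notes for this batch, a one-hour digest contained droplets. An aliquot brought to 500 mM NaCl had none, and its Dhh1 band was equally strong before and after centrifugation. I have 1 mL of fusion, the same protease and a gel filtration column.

Droplets like these appear when cleavage removes the partner that kept a self-associating protein soluble. The freed molecules gather into a dense phase, which sediments in a centrifuge. Whether I can safely clarify the sample depends on dissolving that phase first.

Salt fails when the contacts holding a condensate together survive ionic screening. That happens with Edc3 and Pat1, where the spin can remove the protein and an early arginine screen is needed. Here, though, 500 mM NaCl removed the droplets, and the band lost nothing on spinning. The supernatant divided by the unspun sample is about 1 for this very batch, which also fits the known salt sensitivity of Dhh1. I will go ahead with salt.

1. I will set aside some uncut fusion as a reference and equilibrate the column in 25 mM HEPES pH 7.5, 500 mM NaCl and 0.5 mM TCEP.
2. I will digest the rest for one hour at the concentration used in the handover notes.
3. I will then bring it straight to 500 mM NaCl. Using a 5 M stock, that takes about 78 µL per millilitre of digest.
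4. After mixing, I will confirm under the microscope that it has cleared and save a little unspun sample.
5. I will centrifuge it and run equal volumes of supernatant and unspun sample on my usual gel, holding on to the tube until I have seen the bands.
6. I will run the supernatant over the column in the same high-salt buffer, since lowering the salt could bring the droplets back, and identify the Dhh1 fractions by gel.
7. This afternoon I will dilute just before measuring, match the blank and calibrants to the final buffer, and check the mass and aggregate content against the reference, allowing for its tag.

The batch needs no further additive screening.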